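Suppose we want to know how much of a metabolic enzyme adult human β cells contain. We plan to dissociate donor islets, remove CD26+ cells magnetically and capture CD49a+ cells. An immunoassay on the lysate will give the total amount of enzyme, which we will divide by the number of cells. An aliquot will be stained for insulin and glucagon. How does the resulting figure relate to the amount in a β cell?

A lysate adds up its cells, so the measured amount per cell is

M = bB + dD + rR,

where b, d and r are the fractions of β, δ and remaining cells, and B, D and R are their mean enzyme contents. Reading M as B assumes that the other cells are scarce or resemble β cells.

With islets derived from one human embryonic stem cell line under one protocol, this sort can give a d of roughly 1/6. The δ term is then about D/6, even if β cells contain no enzyme at all. Laboratories do not all find the same carryover, and that figure is not established for donor islets, so we must measure d ourselves.

These δ cells lack insulin, and glucagon or SLC18A1 staining does not identify them. They do make somatostatin, which leads to the procedure.

1. Stain unsorted and CD49a+ cells for insulin, somatostatin and nuclei. Include a control lacking primary antibodies.
2. Examine several hundred nuclei by microscopy and calculate d as somatostatin-only cells divided by total nuclei. Inspect clumps, because mistaking a δ–β pair for one double-positive cell lowers the estimate.
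3. Use the unsorted sample to interpret a low value. If it has obvious δ cells and the captured fraction has few, retain the usual panel. If both appear to have none, confirm that the stain works.
4. If d is large enough to matter, report it and call the material β-enriched.

Counting gives d, but it does not remove the cells, explain their presence or tell us D. Where carryover matters, we therefore co-stain the enzyme with insulin and with somatostatin. Clear staining in β cells and negligible staining in δ cells argues against dD as the source of M.

Since d belongs to the preparation, measure it again whenever the cell source or protocol changes, and do so before assigning M to β cells.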